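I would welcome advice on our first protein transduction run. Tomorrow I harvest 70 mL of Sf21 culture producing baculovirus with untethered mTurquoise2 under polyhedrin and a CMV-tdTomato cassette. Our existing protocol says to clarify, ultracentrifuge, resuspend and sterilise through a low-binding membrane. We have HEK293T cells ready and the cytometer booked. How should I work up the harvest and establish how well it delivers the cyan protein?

Make one essential change: move the membrane step ahead of the ultracentrifuge. Used on resuspended virus, even a low-binding filter may leave you with plenty of tdTomato expression and little delivered mTurquoise2. Envelope shearing is the suspected explanation, but it has not been demonstrated.

Tomorrow, clear the culture (4,000 × g, 10 minutes), filter the supernatant (0.45 µm PVDF), and collect the virus in sterile tubes (80,000 × g, 90 minutes). Gently take up the pellets in a total of 2 mL of ice-cold sterile PBS, pH 7.4. From there, go straight into sterile vials, setting some aside for a contamination culture.

Add serial dilutions to duplicate HEK293T plates and spin them at 600 × g for 30 minutes. Run one plate through the cytometer at 4–8 hours for cyan, which answers your delivery question. Run the other at 24 hours for tdTomato. Transducing units per mL equal 0.1 × cell number ÷ the mL of stock giving 10% tdTomato-positive cells. Use that figure to match doses below saturation, and let cyan in cells decide whether any extra handling is acceptable.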